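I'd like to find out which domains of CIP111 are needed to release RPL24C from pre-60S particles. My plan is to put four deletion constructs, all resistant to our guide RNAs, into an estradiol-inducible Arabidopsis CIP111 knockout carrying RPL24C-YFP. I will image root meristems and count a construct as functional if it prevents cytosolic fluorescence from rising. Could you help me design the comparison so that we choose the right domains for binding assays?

Change the reporter first, because your rule could pass every construct, including dead ones. In root meristems, RPL24C-YFP starts about as bright in the cytosol as in the nucleolus, and its cytosolic signal falls after CIP111 knockout. That fall cannot be read as successful release. Native RPL24C accumulates in cytosolic 60S fractions from callus lacking the partner subunits OAP1 or CDC48D.

1. Build the series with YFP-NOG1-1, which is normally nuclear and gains cytosolic signal when CIP111 is lost. Include full-length and empty-vector controls.
2. Treat five-day-old seedlings with 5 µM β-estradiol or mock solution.
3. Three days later, image several roots per group with identical settings. Verify the knockout and the expression of each construct.
4. Compare background-subtracted cytosolic intensities, using the variation among mock roots as your yardstick.

The readout is indirect, since the idea that NOG1-1 leaves only after RPL24C comes from yeast. For claims about RPL24C itself, add mass spectrometry of cytosolic 60S fractions. Provided full-length CIP111 suppresses the YFP-NOG1-1 gain, take forward the domains whose deletion lets that gain persist.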